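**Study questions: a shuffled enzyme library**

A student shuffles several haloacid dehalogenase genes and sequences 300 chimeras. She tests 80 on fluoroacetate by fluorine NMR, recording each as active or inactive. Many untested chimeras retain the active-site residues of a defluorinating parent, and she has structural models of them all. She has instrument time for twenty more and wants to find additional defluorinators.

Defluorination in this family depends partly on residues outside the active site, notably the C-terminus.

**1. Can she choose by pocket identity or tightness?**

No. A chimera can inherit the right pocket yet only dechlorinate, and tightness discriminates poorly.

**2. How should she choose?**

She should one-hot encode the variable positions across the entire alignment, train a random forest on her 80 results, and test mostly diverse high scorers.

**3. Can she trust the ranking?**

She can only provisionally, since evidence is sparse. She should check predictions on withheld groups, keeping near-identical chimeras together.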